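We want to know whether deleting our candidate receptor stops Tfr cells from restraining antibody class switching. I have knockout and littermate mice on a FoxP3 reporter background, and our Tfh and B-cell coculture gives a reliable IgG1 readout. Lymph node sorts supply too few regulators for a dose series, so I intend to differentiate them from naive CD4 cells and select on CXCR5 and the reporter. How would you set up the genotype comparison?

A CXCR5+ cell can remain reporter-positive after losing FoxP3 protein, and culture-induced FoxP3 is easily lost. Pushing CXCR5 with IL-6/IL-21 or anti-IL-2 could therefore fill your assay with former regulators and obscure the receptor's role. Only borrow the IL-6/IL-21 approach, with TGF-β, for Tregs isolated from immunised mice.

For both genotypes, plate 4×10⁴ naive cells in 200 µL complete RPMI in flat-bottom 96-plate wells bearing anti-CD3 and anti-CD28 (coated at 2 µg/mL each). Supply TGF-β (initially 5 ng/mL) plus anti-IFN-γ and anti-IL-4 (initially 10 µg/mL each) at plating, and titrate on littermate cells. TGF-β is sufficient to induce both markers. Let the cells set their own IL-2 level, since adding more suppresses CXCR5.

After 3.5 uninterrupted days, sort the double-positives. Budget for around 40% in controls, but pilot both genotypes, because this yield comes from one laboratory and your knockout may differ. Verify intracellular FoxP3, high Bcl6 and PD-1, and low CD25 in each preparation. Then titrate equal numbers into your cocultures and compare IgG1 switching.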